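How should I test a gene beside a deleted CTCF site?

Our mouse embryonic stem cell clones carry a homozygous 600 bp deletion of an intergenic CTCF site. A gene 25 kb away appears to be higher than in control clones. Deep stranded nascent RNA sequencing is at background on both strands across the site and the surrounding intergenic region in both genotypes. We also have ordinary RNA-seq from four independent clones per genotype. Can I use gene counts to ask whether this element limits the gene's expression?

Best answer: Gene counts record reads that overlap a gene, regardless of where the RNA began. That matters when a deletion removes a transcript's termination signal but spares its promoter, because the lengthened RNA can enter a neighbor, even a divergent one. It shows up as mutant coverage continuing from the breakpoint toward the gene. Your nascent data are at background on both strands in both genotypes. No transcript was ending in that segment, and none emerges from it now, so use the usual analysis.

1. Confirm both alleles in every clone. Editing sometimes leaves an inversion or a larger loss that a short genotyping PCR misses.

2. Count uniquely mapped reads over annotated exons, using the same annotation and the appropriate library settings for all samples.

3. Check library quality, sample clustering, and pluripotency markers. A partly differentiated clone can shift many genes for reasons unrelated to your edit.

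4. Analyze raw counts with DESeq2 or edgeR, including genotype and any batch term. Treat each clone as one replicate, and normalize using the whole gene table.

5. Report the gene's fold change, uncertainty, and adjusted P value. Plot the individual clones to show whether one of them drives the difference.

6. Confirm the change by RT-qPCR in fresh cultures grown side by side.

If the increase holds, you can conclude that the deleted element limits this gene's expression in these cells. Insulation from an enhancer is a reasonable hypothesis, but counts alone do not establish it. Chromatin contact measurements would address that mechanism, and mutating just the motif would test whether CTCF binding is the relevant part of the 600 bp.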